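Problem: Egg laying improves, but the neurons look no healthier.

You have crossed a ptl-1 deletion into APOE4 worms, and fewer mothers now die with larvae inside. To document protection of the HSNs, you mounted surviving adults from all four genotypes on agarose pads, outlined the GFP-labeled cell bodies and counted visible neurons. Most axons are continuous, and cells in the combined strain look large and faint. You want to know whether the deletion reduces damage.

Likely cause: The measurements miss the relevant change. A large, faint soma comes with the deletion even in worms that lay normally. Meanwhile, a continuous axon may be kinked, hooked or lengthened along the roughly 11 µm between cell body and vulval muscles. Such shapes are easily passed over as pathfinding errors, yet expect them two to three times as often with APOE4, and partly suppressed by the deletion.

Remedy:

1. Start again with all four genotypes on FUdR from mid-to-late L4. Picking survivors loses the worst cases, and larvae inside a mother may push the neuron out of shape.

2. Collect images of 80–100 worms per genotype at adult day 3, and conceal their identities.

3. Study known controls first. Treat an axon as normal if it drops directly toward the ventral cord, or travels anteriorly before one square ventral turn.

4. Mark it abnormal for a surplus turn of about 90°, an atypical slant of about 45° (often broad near the soma), an anterior-facing hook, or any mixture.

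5. Calculate abnormal axons over scored axons and apply a chi-squared test. Trace the segment's length as corroboration.

6. Keep another blinded count for blebs, beads and missing processes or neurons. These may follow bagging in your strains or may scarcely appear. Search under DIC optics before declaring a cell gone, because APOE4 and the deletion each dim GFP.

Verification: Count bagging among siblings kept off FUdR. Trust a readout if it sorts the genotypes in much the same way and leaves the deletion-only strain near control. Then examine L4 and day 1 animals, including how far each soma lies from the vulva and cord. Nearly all L4 axons should look normal. If they do not, or somas are displaced, suspect development.

Reporting: Use the term age-related axon dysmorphia. This scoring comes from one laboratory, and it neither shows that a cell died nor predicts which individual will bag.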